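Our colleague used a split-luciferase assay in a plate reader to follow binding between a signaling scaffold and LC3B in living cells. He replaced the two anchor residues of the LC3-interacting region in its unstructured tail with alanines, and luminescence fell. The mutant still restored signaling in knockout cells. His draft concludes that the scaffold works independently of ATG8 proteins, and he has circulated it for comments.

The conclusion is premature. A double-alanine mutant can lose LC3B yet retain most other ATG8 partners, which may sustain signaling. A plate reader with one partner misses this just as a blot would.

He should add a deletion of the core and its C-terminal flank, initially −1 through +8 from the aromatic residue, sparing localization signals. Above all, he should measure wild type and both mutants against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. He needs a tag-only background, p62 as a positive control, and correction for expression of both partners.

A mutant counts as binding-deficient only when every wild-type interaction is strongly and repeatably reduced, with unchanged abundance, location and turnover. He can then repeat the rescue with both mutants. Since a deletion could harm the scaffold in other ways, he should also deplete paralogs singly, expecting a relevant one to matter more to wild type than to the deletion.

The deletion approach has little evidence behind it so far. Should his original mutant pass the complete panel, he should keep it.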